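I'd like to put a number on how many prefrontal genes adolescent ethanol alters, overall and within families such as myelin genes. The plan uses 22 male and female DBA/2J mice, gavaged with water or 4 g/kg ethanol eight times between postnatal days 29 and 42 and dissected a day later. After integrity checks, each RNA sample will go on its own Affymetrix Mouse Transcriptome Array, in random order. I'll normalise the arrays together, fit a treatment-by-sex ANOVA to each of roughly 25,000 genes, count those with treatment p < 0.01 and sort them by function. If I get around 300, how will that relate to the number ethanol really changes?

A count of 300 would tell you very little about how many genes ethanol really changes. Testing 25,000 genes at p < 0.01 gives about 250 hits even if ethanol does nothing, so roughly four-fifths of your list could be false. I wouldn't call the remaining 50 the true number either. Genes move together, which lets the chance count swing by that much or more, and with about 11 mice per treatment, many modest real effects will miss the cutoff. The truth could be almost none or many hundreds.

Could array noise or processing also produce an apparent myelin family effect? Random order and joint normalisation make a systematic technical bias between treatments unlikely, but they don't remove chance hits, and sorting by function carries those into every family. Myelin genes are also tightly co-expressed, so a little extra white matter in a few dissections could move many together.

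I'd keep the design and change the analysis. Use moderated tests, such as those in limma, and report the genes passing a stated false discovery rate, accepting that there may be few. For the overall number, estimate the non-null fraction from the whole p-value distribution, expecting wide uncertainty. Shuffle treatment labels within sex to see how often chance gives 300 hits, and use the same shuffles to test a predefined myelin set, since that preserves its correlations. Then confirm any surviving signal in new mice.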